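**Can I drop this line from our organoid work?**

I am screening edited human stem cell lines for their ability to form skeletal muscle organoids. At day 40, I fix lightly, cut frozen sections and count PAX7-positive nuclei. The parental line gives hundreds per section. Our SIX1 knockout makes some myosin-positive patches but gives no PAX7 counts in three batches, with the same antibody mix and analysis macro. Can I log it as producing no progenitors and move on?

**Accepted answer**

Keep the line for one more staining run. SIX proteins act upstream of muscle genes, so your edit could reduce the PAX7 in each progenitor. A macro scores a faint cell and a missing cell alike, and the parental line cannot tell you which you have. Further batches would simply repeat any detection failure.

Start with neighboring 10–12 µm knockout sections that pass through those myosin-positive patches. Rehydrate them in PBS and divide them among three pretreatments, each with a slide that will receive no primary antibody.

- Set A gets pH 6 citrate for 15 minutes at 95°C, followed by 20 minutes of cooling.
- Set B gets **10 minutes in −20°C acetone, followed by 10 minutes of drying in air**.
- Set C gets the citrate treatment and then the acetone treatment.

Next, block all sets at room temperature for 1–3 hours in 5% horse serum containing 0.5% Triton. Leave the primary on overnight at 4°C. Wash, apply the secondary for 45–60 minutes at room temperature, wash again, and mount with a nuclear stain.

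Judge the sets by specific nuclear signal **in the knockout**. Cold acetone can bring out PAX7 that routine retrieval misses, but that rests on limited observations in fetal mouse muscle, and the mechanism is unknown. Your three sets will tell you whether it helps in organoids. Test any co-stains separately, as acetone harms some epitopes.

Now process both lines with the winning treatment. Divide counts by myosin-positive area so that making less muscle is not confused with having fewer progenitors within it, and keep intensity as a separate readout.

A remaining zero becomes credible once you can detect knockout progenitors somewhere, such as in an earlier harvest, and have used MYOD and myogenin or a lineage reporter to look for cells that differentiated or lost the marker. For today, your log should say that PAX7 was not detected with this protocol.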